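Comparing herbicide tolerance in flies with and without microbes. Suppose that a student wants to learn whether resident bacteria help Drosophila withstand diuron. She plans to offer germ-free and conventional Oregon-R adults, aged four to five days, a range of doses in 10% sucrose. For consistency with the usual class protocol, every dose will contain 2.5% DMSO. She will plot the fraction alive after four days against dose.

A quick reading of her curves would blame diuron for deaths caused by its solvent, and might credit bacteria with detoxifying it. In flies of this strain and age on sucrose, 2.5% DMSO produces significant mortality in the germ-free group but not in the conventional group. The reason for the difference remains open. Adding controls to the same run would uncover the error without rescuing the doses.

The sound design uses 0.25% DMSO in both groups from the outset. Prepare each stock at 400 times its intended concentration. For example, 250 µL of 40 mM stock in a final 100 mL gives 100 µM diuron.

Tolerance must still be confirmed beforehand. Hold three vials from each microbial condition at each of 0%, 0.25% and 2.5% DMSO for four days, treating any recolonized flies as a separate condition. Require good survival without solvent, and let the least tolerant group determine the common level. Then run the doses with vehicle and solvent-free controls in every condition, taking the matching vehicle control as the baseline.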